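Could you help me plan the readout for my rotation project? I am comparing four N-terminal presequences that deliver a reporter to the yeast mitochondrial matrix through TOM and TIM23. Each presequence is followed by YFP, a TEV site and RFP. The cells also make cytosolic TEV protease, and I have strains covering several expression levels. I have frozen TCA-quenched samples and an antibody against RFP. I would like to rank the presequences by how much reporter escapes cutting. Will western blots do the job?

Yes, go ahead with the blots. Intact reporter becomes a poor measure when cutting continues after import. That is a concern in peroxisomes, which accept folded proteins with their partners and can probably take in protease bound to its substrate. Your reporter passes through TOM and TIM23 as an unfolded chain, which leaves bound protease behind. A reporter that reaches the matrix uncut should therefore stay safe from TEV.

Run the quenched samples with exposures in the linear range. For each lane, divide the signal from TEV-uncut reporter by the sum of that signal and the released RFP fragment. Removal of the presequence in the matrix causes a small size shift, so do not count that shift as TEV cleavage.

Include a strain without protease to identify the uncut bands, and a reporter without a presequence to confirm that cytosolic protein is cut efficiently. Compare independent cultures at one protease level that leaves both bands measurable. The presequence with the largest uncut fraction gets its cargo out of the cytosol fastest.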